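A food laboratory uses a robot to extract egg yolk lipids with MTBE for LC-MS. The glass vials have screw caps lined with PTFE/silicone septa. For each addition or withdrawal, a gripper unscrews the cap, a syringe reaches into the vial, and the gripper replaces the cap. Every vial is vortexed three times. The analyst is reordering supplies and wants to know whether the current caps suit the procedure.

**1. When do such septa contaminate MTBE extracts?**

They do so when repeated piercing fractures the PTFE and vortexing washes solvent over the silicone, releasing polysiloxanes. Plain PTFE discs, paired with a conical side-port needle to avoid coring, are then the remedy.

**2. Does that happen in this procedure?**

It does not, because the robot removes the cap for every transfer. The facing is never punctured, so the MTBE meets intact PTFE.

**3. What should the analyst order?**

The analyst should reorder the same caps and continue running routine extraction blanks.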